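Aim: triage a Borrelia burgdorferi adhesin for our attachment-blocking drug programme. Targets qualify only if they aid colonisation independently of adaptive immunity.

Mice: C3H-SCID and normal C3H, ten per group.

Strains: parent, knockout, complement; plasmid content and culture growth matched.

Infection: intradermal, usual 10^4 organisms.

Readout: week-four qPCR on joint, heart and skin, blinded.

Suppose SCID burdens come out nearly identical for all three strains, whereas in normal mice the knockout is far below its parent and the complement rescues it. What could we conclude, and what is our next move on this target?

A knockout that fails in normal mice, is rescued by complementation and looks healthy in SCID mice invites the reading that the adhesin only helps against adaptive immunity. The first part is solid. Rescue and matched plasmids argue strongly against a secondary genetic defect, matched growth against general sickness, and blinding against biased measurement. The gene matters in an immunocompetent host.

Dropping the target, though, would rest entirely on the SCID equality, so I need to know whether that assay could reveal an attachment defect. The usual 10^4 organisms and four-week harvest are suited to producing reliable, disseminated infection in normal mice, where antibodies hold burdens down and differences in fitness stay visible. SCID mice lack that restraint. The dose is probably well above what they need for infection, and four weeks gives a few successful founders time to expand towards whatever the tissue will support. A knockout that seeded tissues much less efficiently could finish at the same level as its parent.

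That same early defect could produce the normal-mouse result, because a delayed population would meet the antibody response before becoming established. So true immune evasion and an immunity-independent colonisation defect can both predict this pattern. Ten mice per group improves precision but cannot separate values at a ceiling, and sampling three tissues does not help if all have levelled off. Saturation is a risk here, not something these data would demonstrate.

I could conclude only that the adhesin is unnecessary for reaching normal week-four burdens in SCID mice at this dose. I would keep the target on hold and run one SCID experiment with all three strains at graded doses from about 10 to 10^4 organisms, harvesting at ten to fourteen days while parental burdens should still be rising. If the knockout needs a higher dose or lags in tissue colonisation, and the complement restores it, the target qualifies. If it matches the parent even under limiting conditions, drop it from this programme.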